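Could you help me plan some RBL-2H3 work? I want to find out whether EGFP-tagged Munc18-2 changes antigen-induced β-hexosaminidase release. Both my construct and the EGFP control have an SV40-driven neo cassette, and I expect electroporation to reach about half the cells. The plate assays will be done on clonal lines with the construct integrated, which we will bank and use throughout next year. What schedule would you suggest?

Follow the ordinary route for stable lines. A one-day G418 treatment helps when you assay whole wells two days after electroporation, while the culture is only partly transfected and an effect can be missed. You will be assaying established clones, so that concern does not arise. A single day of drug also does not select for integration.

1. Run a kill curve on your parental cells to choose a G418 concentration for prolonged selection.
2. Electroporate the construct and EGFP control in parallel, and include a dish pulsed without DNA.
3. After a day or two of recovery, start G418. Renew the medium every few days until the no-DNA dish is dead and resistant colonies are growing, usually for a couple of weeks or more.
4. Isolate single cells and expand them. Check for uniform fluorescence and for full-length protein.
5. Freeze early stocks of several independent clones per plasmid, since clones differ in how well they secrete.

Then run your standard release assay on equal numbers of cells from the Munc18-2 and control clones.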